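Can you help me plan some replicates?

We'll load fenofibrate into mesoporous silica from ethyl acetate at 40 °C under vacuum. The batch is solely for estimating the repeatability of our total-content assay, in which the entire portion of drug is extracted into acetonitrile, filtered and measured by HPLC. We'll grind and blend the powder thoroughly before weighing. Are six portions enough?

Patchy drug distribution would normally concern me, but your grinding and blending address it.

You are concentrating a cool solution over a porous carrier, which probably lets solute crystallize before it adsorbs. With fenofibrate, that route leaves some crystals and slows release, so powders meant to dissolve quickly are better boiled at atmospheric pressure, with vacuum kept for final drying.

For that to mislead you, however, the measurement must respond to the drug's physical form. Yours dissolves everything first, and a molecule from a crystal gives the same peak as one from a pore.

Go ahead at 40 °C under vacuum. Six portions is a customary number: weigh and extract each separately, and report the relative standard deviation.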